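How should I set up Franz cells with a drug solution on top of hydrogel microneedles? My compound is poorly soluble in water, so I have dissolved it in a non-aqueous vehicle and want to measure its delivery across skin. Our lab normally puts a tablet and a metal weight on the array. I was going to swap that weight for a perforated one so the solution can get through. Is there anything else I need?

Use a rigid open grid that is clamped into the cell. A loose perforated weight can let the needles work free before skin moisture swells them, leaving you with replicates that deliver nothing.

Attach the skin beneath a 0.5 mm spacer ring to allow swelling, and press the array in through its centre for 30 seconds. Add the grid and donor chamber, clamp everything to the receiver, and only then add about 1 mL of solution. That spacer thickness rests on limited evidence, so check that your own arrays end up swollen and still inserted.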